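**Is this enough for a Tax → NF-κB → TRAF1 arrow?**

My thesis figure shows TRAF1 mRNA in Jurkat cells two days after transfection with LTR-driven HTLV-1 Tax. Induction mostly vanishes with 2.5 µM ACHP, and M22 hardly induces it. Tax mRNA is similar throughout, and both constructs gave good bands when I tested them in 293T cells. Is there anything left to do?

**Best answer:** Compare TRAF1 at equal Tax protein in your Jurkat cells. Both ACHP and M22 can leave Tax unstable in T cells, which mRNA measurements and 293T blots miss. Not every lab finds this, so run a quantitative western on the cultures supplying your RNA.

If Tax dropped, build an untreated wild-type dose curve with total DNA fixed. At matching protein, calculate (observed fold change − 1) / (expected fold change − 1). Your arrow gains support if this is well below one and expected induction clearly exceeds baseline.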